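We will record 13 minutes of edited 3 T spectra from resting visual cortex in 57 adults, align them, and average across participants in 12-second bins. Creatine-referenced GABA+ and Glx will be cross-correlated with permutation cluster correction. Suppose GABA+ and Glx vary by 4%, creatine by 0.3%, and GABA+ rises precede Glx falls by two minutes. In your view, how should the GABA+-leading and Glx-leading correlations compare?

The cross-correlation should be asymmetric. With GABA+ leading, expect a negative trough near two minutes, or about ten bins. With Glx leading, expect weak correlations and no matching trough, unless Glx also predicts later GABA+ or the signals oscillate.

The shared creatine denominator could in principle link the two ratios, but it is far too stable here. Its 0.3% variation against their 4% contributes roughly (0.3/4)², or 0.6%, of the variance, which would add less than about 0.01 to a correlation. That contribution would also be positive at short lags, largest at zero lag and the same in both directions. It could not produce a delayed negative relationship on only one side, so creatine referencing is appropriate.

The recording gives about 65 bins, leaving about 55 overlapping pairs at the two-minute lag. Neighbouring lags should share the effect, which suits the planned cluster test. A significant negative cluster confined to the GABA+-leading side would mean that, in the group average, higher GABA+ predicts lower Glx about two minutes later.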